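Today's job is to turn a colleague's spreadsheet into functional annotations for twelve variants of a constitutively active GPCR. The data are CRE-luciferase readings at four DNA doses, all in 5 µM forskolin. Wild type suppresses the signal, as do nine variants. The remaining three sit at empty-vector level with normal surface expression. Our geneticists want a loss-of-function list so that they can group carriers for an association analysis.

Those three have lost net suppression, but I can think of two reasons. They may have lost Gi activity, or they may retain it alongside enough Gs activity to offset it. Both could look flat at all four doses, and pooling them could put opposite mechanisms into one carrier group.

Before labeling anything, I'll calibrate forskolin and compare them with wild type at about 0, 5 and 50 µM, using receptor-to-vector ratios matched for line, DNA and treatment. A balanced variant might rise without forskolin and fall under strong stimulation. Such reversals are not widely documented, so the deciding tests will be pathway removals.

I'll apply pertussis toxin at submaximal forskolin and look for dose-dependent stimulation. I'll also see whether suppression returns in Gαs/olf knockout cells compared with their parents, restoring a weak forskolin window with receptor-uncoupled, C-terminally truncated Gαs if needed. Known Gs and Gi receptors go on each plate, and BRET will check any coupling I uncover.

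Only variants that stay flat everywhere get annotated as lacking detectable constitutive Gs or Gi activity. Dual couplers get their own group, and I'll tell the geneticists that ligand responses remain untested.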